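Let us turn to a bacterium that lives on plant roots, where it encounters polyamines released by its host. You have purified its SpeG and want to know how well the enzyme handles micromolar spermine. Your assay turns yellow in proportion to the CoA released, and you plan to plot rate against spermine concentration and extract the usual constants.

A SpeG rate can depend on what the enzyme was sitting in before you started the clock. Its substrate also occupies a site between subunits, ordering a loop and changing how the subunits assemble. That may prime catalysis, although the mechanism remains unproven.

You were taught to dilute an enzyme in buffer and add it last. Do that here, and turnover can be tens of times lower while half-saturation is tens of times higher. Together, those make efficiency look about a thousandfold poorer, and your spermine plot may turn sigmoidal. You might wrongly dismiss micromolar spermine as a substrate.

Instead, carry spermine through every dilution, and count what carries over. Let the enzyme sit at each test concentration until further waiting makes no difference to the rate. Then add acetyl-CoA to 1 mM, and stop at about a tenth of the substrate consumed.

For an untested homolog like yours, measure unprimed enzyme under the same conditions and say which reagent went in last. Be careful about the roots, too, because we do not know which state prevails inside cells.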